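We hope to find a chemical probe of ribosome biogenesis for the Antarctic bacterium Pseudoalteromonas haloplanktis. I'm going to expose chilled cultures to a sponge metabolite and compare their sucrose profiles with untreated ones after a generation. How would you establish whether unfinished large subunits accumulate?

Put an unrelated antibiotic, such as a cell-wall inhibitor, beside the metabolite and vehicle, and sample early and after one untreated doubling. Match multiples of the minimum inhibitory concentration.

Drugs that don't target ribosomes can add peaks. Vancomycin gives cold-grown E. coli an unidentified particle near 40S, where unfinished large subunits run. Only one condition supports this, so let the control test your species.

Examine any new peak for immature rRNA, missing late proteins and maturation once the metabolite is removed. Decide from those results and the controls together, never from location alone.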